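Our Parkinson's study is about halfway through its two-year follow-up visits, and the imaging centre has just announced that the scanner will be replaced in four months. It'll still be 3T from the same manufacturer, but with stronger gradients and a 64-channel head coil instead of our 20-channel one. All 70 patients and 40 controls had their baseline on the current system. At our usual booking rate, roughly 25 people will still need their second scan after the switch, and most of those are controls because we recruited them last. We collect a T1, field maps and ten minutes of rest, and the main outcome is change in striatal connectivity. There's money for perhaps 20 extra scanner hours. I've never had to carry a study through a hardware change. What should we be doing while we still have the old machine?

Your priority is to get as many of those 25 as possible scanned on the old machine. Otherwise the hardware change falls mostly on controls and could mimic or hide a group difference in progression. The new coil will alter signal-to-noise differently in cortex and striatum, and statistics can't reliably untangle that when scanner and group overlap so closely.

List everyone's due date and ask for priority, evening or weekend slots now. These visits are already budgeted, so moving them should cost little. I'd accept scans two or three months early, with ethics approval if needed, and model the actual interval. Don't pull people forward by six months or more, since that swaps one group bias for another. If some must cross over, give controls the old slots first and let some patients due near the switch go afterwards, so both groups are represented.

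Unless everyone can finish in time, spend the extra hours scanning the same people on both systems. At 30 minutes a session, 16 hours covers 16 people twice, leaving four for piloting and phantoms. Use study patients and controls, scanned as close to either side of the switch as possible, at the same time of day and in the same medication state. Anyone having their follow-up in the final weeks needs only one extra scan, which stretches the budget. Ask about installation downtime, and submit the amendment now.

Before shutdown, export the full protocol, archive the DICOMs and collect several phantom runs. On the new system, match voxel size, TR, TE, flip angle, echo spacing and reconstruction settings, and resist adding multiband. Ask whether a 20-channel coil will be available, as that would remove much of the difference.

Finally, prespecify a mixed model with scanner and elapsed time, including the paired scans, plus a sensitivity analysis of the 85 or more people scanned entirely on the old system. Longitudinal ComBat is a useful secondary check, but it can't replace those paired scans.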